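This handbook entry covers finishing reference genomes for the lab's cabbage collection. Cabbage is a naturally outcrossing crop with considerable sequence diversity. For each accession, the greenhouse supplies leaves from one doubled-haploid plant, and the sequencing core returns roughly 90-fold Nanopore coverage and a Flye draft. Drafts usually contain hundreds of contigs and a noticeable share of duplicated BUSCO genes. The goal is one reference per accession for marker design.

1. Check the plant's origin. Divergent haplotypes can duplicate loci and break contigs, and when one purge is insufficient, the remedy is repeated reassembly without the alternative haplotype's reads. Doubled haploids are essentially homozygous, so that cause is absent.
2. Keep the existing assembly and every read, because filtering could erase real sequence.
3. Confirm that duplicated genes have full read depth, and retain them. Cabbage carries many true duplicates from an ancient genome triplication.
4. Polish, screen for contaminants and scaffold as usual, since the remaining breaks mostly reflect repeats.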